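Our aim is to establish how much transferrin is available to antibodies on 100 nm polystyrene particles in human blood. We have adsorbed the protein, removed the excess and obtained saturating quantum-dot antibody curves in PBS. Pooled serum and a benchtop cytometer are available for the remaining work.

PBS probably overstates access: limited evidence suggests that 50% serum leaves only 5–20% of the signal, even after transferrin depletion. We will therefore titrate probe in PBS and verified depleted serum, read unwashed, and compare background-subtracted plateaus. Because single particles scatter too weakly, we will hold concentration near 10¹²/mL, illuminating many together.

One control will receive serum, washing, then probe in PBS, testing epitope retention. Another will receive probe, washing, then serum, testing optical interference. If both match PBS, we will attribute any drop to hindered binding.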